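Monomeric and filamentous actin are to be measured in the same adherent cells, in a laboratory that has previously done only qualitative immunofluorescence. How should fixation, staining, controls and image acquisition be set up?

Co-stain with fluorescent DNase I for monomer and phalloidin for filaments. Fix in warm 4% methanol-free formaldehyde for 15 minutes, since methanol spoils phalloidin binding. Permeabilize in 0.1% Triton for exactly 5 minutes, block in 1% BSA, and stain for 30 minutes with 0.3 µM green DNase I, 150 nM far-red phalloidin and DAPI.

Include unstained and single-stained samples, plus latrunculin B (1 µM, 30 minutes), which should raise the monomer-to-filament ratio. Process all conditions together. DNase I also labels filament pointed ends and mitochondria, so if comparing regions within cells, measure each region's residual signal in sister cells extracted with Triton in cytoskeleton-stabilizing buffer before fixation.

Acquire confocal stacks sequentially, with identical settings and no saturation. Subtract background, sum the slices, and exclude nuclei, because DNase I binds DNA. Report per-cell ratios relative to controls, using about 30 cells per condition in each of three independent experiments. For actual percentages, use ultracentrifugation and western blotting.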